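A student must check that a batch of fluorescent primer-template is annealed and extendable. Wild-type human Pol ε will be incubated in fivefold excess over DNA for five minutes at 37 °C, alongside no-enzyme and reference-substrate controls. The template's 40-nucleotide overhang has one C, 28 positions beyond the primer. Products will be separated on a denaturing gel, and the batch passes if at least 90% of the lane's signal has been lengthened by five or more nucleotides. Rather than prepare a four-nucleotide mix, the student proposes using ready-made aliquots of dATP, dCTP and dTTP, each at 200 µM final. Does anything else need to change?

Without dGTP, the polymerase lacks a correct nucleotide only where the template has a C. The sole C is at position 28, so the first 27 additions have everything they need. The pass mark is five additions, which leaves 22 nucleotides between the threshold and the stall. A complete mix would give products near +40, whereas this one should give products near +27, perhaps with some read-through. Both count as lengthened, and a denaturing gel separates either easily from unextended primer.

Wild-type Pol ε does proofread, and it is in fivefold excess, so I should consider whether five minutes at a stall could let it chew products back below +5. Each time it removes a nucleotide, though, it exposes a template position whose matching dNTP is present at 200 µM. Reinsertion is strongly favoured over continued excision, so the enzyme should idle near the stall. That consumes some nucleotide, but at ordinary fluorescent-substrate concentrations it won't drain these pools in five minutes. I might see a small cluster of bands around +27, all comfortably on the passing side.

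Could stalled enzyme remain bound and leave other primers untouched? That would matter if each polymerase had to serve several substrates, but the excess removes the need for turnover. Nor does omitting dGTP help bad material pass, since an unannealed primer still has no template to copy, and the enzyme meets the same starting terminus with either mix. The no-enzyme lane marks the starting position, and the reference substrate shows that the enzyme is active. Because the criterion is the fraction extended within the batch's own lane, it doesn't depend on matching the reference's product length.

The only information lost is whether the last 13 template positions can be copied, and that is outside a test of annealing and extension by at least five nucleotides.

Nothing else needs to change. The student can use the ready-made dATP, dCTP and dTTP aliquots with the planned incubation, controls and 90% criterion.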